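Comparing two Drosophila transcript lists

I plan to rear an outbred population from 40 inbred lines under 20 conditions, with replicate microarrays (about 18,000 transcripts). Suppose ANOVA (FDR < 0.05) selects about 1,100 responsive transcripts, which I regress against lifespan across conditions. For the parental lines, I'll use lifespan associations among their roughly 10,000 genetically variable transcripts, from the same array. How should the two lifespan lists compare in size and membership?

Let's draw the two starting pools first, because if they barely intersect, we force low overlap before lifespan enters the analysis. The genetic pool covers 10,000 of 18,000 transcripts, or about 56%. Even under independence, roughly 600 of our 1,100 responsive transcripts would fall within it, and probably more will, since both filters favour well-measured transcripts. Separate pools would require responsive genes to be strongly depleted of genetic variation, which we have little reason to expect. We should have hundreds of shared candidates.

Next we consider unequal opportunity for discovery. One analysis tests nine times as many transcripts, across 40 lines rather than 20 conditions. At an illustrative P < 0.01, we need correlations of about 0.40 and 0.56 respectively, and chance alone supplies about 100 and 11 hits. That matters for size, although a strong shared response to temperature or diet could lift the environmental count considerably.

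For membership, we ask what drives each correlation. Across conditions, transcripts track stress, nutrition and temperature, often without affecting lifespan. Across lines, they track segregating alleles in one environment. These need not pick the same genes, and modest power further reduces agreement.

So we should expect largely different lists, probably sharing only a handful of transcripts, with the genetic list longer at a common nominal threshold, roughly hundreds against tens to a hundred or so. FDR correction could shrink either sharply. We should compare hit fractions, overlap and effect directions among transcripts tested in both analyses. Low overlap would mainly reflect different associations and limited power, rather than separate starting pools.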